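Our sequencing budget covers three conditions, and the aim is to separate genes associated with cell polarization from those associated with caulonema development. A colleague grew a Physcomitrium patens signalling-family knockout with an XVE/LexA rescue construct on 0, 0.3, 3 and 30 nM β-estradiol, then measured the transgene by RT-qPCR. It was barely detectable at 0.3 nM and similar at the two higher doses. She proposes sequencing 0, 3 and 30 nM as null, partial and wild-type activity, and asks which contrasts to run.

No contrast will separate those gene sets unless the middle condition contains polarized plants that lack caulonemata. Both induced samples may already be beyond that state. Moss rescue can run its course below 1 nM, and barely detectable transcripts can accompany substantial development.

Before sequencing, she should grow plants on 0, 0.02, 0.07, 0.2, 0.4, 0.6, 0.9 and 5 nM, plus 1 µM, and examine cell shape and caulonemata at five days. This range is thinly tested across lines, so she should adjust it in twofold steps. If 1 µM improves expression or rescue, her apparent plateau was premature and she needs to titrate between 1 nM and 1 µM.

She should then select by phenotype, taking solvent, a dose restoring polarity alone, and the lowest dose reliably restoring caulonemata. Each condition is contrasted with the next.

The label "wild-type activity" also needs to go. Dividing transgene abundance by the summed wild-type abundance of all family members will show how much expression is restored, and even a plateau can fall well short.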